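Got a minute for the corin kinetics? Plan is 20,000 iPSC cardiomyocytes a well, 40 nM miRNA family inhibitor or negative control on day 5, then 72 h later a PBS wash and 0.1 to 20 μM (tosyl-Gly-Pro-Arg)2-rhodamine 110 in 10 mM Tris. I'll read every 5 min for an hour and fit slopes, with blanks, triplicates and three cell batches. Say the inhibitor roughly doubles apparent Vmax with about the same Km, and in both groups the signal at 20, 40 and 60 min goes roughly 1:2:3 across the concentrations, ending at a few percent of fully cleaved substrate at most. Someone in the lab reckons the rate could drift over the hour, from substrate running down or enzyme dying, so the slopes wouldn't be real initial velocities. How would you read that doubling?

Let's sketch the progress curves first. If substrate were running down or enzyme dying, each 20-minute interval would add less signal than the last. We have roughly 1:2:3, so the increments are equal in both groups. To manufacture a twofold difference, drift would need to bend at least one set of curves substantially, and we would see it.

Depletion should show most at the low concentrations, yet those are linear too, and the final signal is only a few percent of complete cleavage. That percentage can understate consumption because this substrate is cut twice and the intermediate is dimmer, but the straight lines tell us the rate is holding. We can treat the slopes as initial velocities.

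Next we should ask what is doing the cutting. Other trypsin-like proteases can cleave Gly-Pro-Arg, and Vmax per well also depends on how many cells are present. Equal seeding and limited cardiomyocyte proliferation make twice as many cells unlikely, and the PBS wash removes most soluble protease. The similar Km fits more of the same enzyme, although it cannot identify it. Corin knockdown would establish its share of the signal.

So we read the doubling as a real, roughly twofold increase in cell-associated proteolytic capacity, with little change in apparent Km. The likeliest explanation is more active enzyme per well, consistent with the inhibitor relieving repression of corin, although Vmax alone cannot separate abundance from activation or turnover. Drift does not explain it, and we have no reason to shorten the read.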